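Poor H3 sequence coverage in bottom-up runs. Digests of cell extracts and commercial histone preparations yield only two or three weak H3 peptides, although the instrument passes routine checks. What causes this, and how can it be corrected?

The most likely cause is overdigestion by trypsin. H3 is so rich in lysine and arginine that much of it is cut into fragments too short and hydrophilic to be retained on C18 or identified. Poor results from both sample types on a healthy instrument fit this well.

The standard correction is to propionylate the lysines, which restricts cleavage to arginine and improves retention:

- Dissolve about 20 µg of histones in 20 µL of 50 to 100 mM ammonium bicarbonate, pH 8.
- In a fume hood, add 5 to 10 µL of freshly mixed propionic anhydride and acetonitrile (1:3), and immediately restore pH 8 with ammonium hydroxide. Incubate for 15 minutes, dry and repeat.
- Digest overnight at 37 °C with trypsin at 1:10 to 1:20 by mass.
- Repeat the derivatisation to cap the new N-termini, then desalt.
- Search with Arg-C specificity, fixed N-terminal propionylation, and variable lysine propionylation, acetylation, dimethylation and trimethylation. Include monomethyl plus propionyl as a combined modification.

If coverage remains low, consider these causes:

- The search may be missing modified peptides. Searching existing files with lysine acetylation, methylation and up to four missed cleavages is a quick first check.
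- Early peptides may be lost during desalting or trapping. Load in 0.1% TFA without organic solvent and start the gradient near 2% acetonitrile.
- Cell extracts may contain little H3, because mild lysis leaves chromatin in the pellet. Extract nuclei with 0.2 M sulfuric acid, precipitate with TCA and confirm the histone bands on a gel.
- Commercial preparations may also contain little H3, so weak peptides need not mean a failed digest. Core histones co-purify, and even the arginine-rich calf thymus fraction (type VIII-S), traditionally called H3, can be mostly H4, H2A and H2B. Lots may differ, so check yours on a 15% gel or immunoblot against purified standards.

To separate these, digest recombinant H3 with and without propionylation. Improvement confirms the digestion problem, while failure of both points to cleanup, chromatography or search settings. Good coverage from recombinant H3 alone points to the samples' H3 content or modifications.

If you would rather avoid derivatisation, try Arg-C or a brief, limited trypsin digest. A parallel Glu-C or chymotrypsin digest helps cover the core, although Glu-C leaves the tail as one long piece best suited to middle-down analysis.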